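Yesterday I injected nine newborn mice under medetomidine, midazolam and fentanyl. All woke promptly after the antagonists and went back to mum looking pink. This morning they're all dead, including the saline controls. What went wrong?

Most likely they were too young for this anaesthetic. Under about 48 hours old, pups given this mixture at standard mouse doses can wake promptly after reversal and still all die 12 to 24 hours later, possibly because their breathing and circulation are immature. Losing the saline controls argues against whatever you were testing and points to something they all shared.

1. Age is my best bet, so check when they were born. Pups generally tolerate the mixture at 48 to 72 hours, but one day old is still too young. Don't count on lower doses or extra nursing to protect them.
2. A dosing error could have made it worse. Have someone recheck stock concentrations, dilutions and all three antagonists against actual weights. A 1.5 g pup receives only 15 µl at 10 µl/g, so small errors matter.
3. The dam may have rejected them, particularly if it was her first litter. Scattered or bitten pups suggest this, although dams also discard pups that are already dying. Use a proven mother, clean off any blood and rub pups with home bedding.
4. They may have overheated on a pad, or chilled in a wet cage. Measure the pad surface, aiming for about 37°C, and check the bottle and the dam's health.

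Tell your vet today, before doing another litter. Refrigerate any bodies for necropsy rather than freezing them, and keep the drug dilutions. Checking their age, the arithmetic and their stomachs for milk is the quickest way to narrow it down.

To keep this mixture, aim for 54 to 60 hours after the latest possible birth time, since the 48-hour boundary is approximate. If you need younger pups, get approval for isoflurane, at 3 to 4% for induction and about 2 to 3% for maintenance, with warmth. Brief hypothermia is a good fallback for quick injections if approved. Work in the morning, and check breathing, colour, activity and milk spots hourly for the first four hours, repeatedly through 24 hours, including overnight, and then daily.

Start with a few pups, leaving some littermates untreated and giving some anaesthetic alone, and wait at least 24 hours before treating more. If untreated pups also fail, look at the dam or cage. If only injected pups do, check the volume, depth and shared solutions.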